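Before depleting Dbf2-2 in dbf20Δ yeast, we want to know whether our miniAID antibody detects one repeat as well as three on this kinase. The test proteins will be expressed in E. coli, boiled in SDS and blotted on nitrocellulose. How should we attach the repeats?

Any design adds bulk to an already weakened protein, and attachments can disturb their carrier's contacts. Peptide building blocks, for instance, appear to mix differently when their dyes are swapped, probably for this reason.

In dbf2-2 dbf20Δ yeast, either one or three C-terminal repeats is lethal even uninduced, probably because too little kinase activity remains. That strain needs the dominant bypass CDC14-TAB6-1 first, after which the three-repeat version grows until given galactose plus auxin.

Our fusions may well be impaired too, but their activity cannot affect the answer. The bacteria do not depend on Dbf2, and the antibody will meet denatured protein. Make ordinary in-frame C-terminal fusions, load equal molar amounts beside untagged protein, and compare the bands.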